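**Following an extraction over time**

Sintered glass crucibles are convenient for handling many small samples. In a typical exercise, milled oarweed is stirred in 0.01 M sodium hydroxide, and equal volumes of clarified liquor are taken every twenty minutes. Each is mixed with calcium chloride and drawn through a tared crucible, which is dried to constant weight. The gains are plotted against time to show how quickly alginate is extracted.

Each gain comes from everything calcium precipitates. In such weak alkali, fucose can exceed mannuronic acid in the deposit, and weight may exaggerate alginate severalfold, even tenfold. That range is poorly established, so analyse each washed deposit. Hydrolyse it beside a known alginate, measure its sugars by anion-exchange chromatography, and plot:

Alginate = dry deposit mass × 0.907 × summed, recovery-corrected mannuronic and guluronic acid mass fractions.

Because dissolved alginate can pass through the crucible, precipitate each filtrate with ethanol and analyse that solid too. Name both by their measured sugars.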